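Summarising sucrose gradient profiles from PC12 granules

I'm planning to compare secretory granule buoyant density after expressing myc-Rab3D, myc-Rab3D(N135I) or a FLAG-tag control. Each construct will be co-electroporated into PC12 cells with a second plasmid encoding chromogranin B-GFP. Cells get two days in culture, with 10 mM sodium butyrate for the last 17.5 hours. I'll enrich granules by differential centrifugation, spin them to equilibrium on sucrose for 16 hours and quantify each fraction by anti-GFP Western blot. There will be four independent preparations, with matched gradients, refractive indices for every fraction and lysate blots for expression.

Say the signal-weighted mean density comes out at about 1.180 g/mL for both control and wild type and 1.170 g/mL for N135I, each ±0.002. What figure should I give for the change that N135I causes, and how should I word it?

The straightforward figure is a decrease of 0.010 g/mL, from 1.180 to 1.170. If your ±0.002 values are independent standard errors, the difference carries a standard error of about 0.003 g/mL. Since the gradients are matched, calculate the final confidence interval from the four within-preparation differences.

The marker and Rab3D are on separate plasmids, so some GFP signal could come from cells that lack the mutant, pulling the mean towards the control. To change your figure appreciably, those cells would have to supply a large share of the signal. That is unlikely, because cells permeabilised in a plasmid mixture generally take up both, and the strongest expressers, which dominate the blot, are especially likely to have done so. As a rough illustration, if 10–20% of the signal came from marker-only cells, the shift in co-expressing cells would be 0.011–0.013 g/mL, which is within your uncertainty. Such dilution also could not create a shift, and wild type was delivered in the same way.

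The measured value therefore stands without correction. I would write: “Expression of Rab3D(N135I) lowered the signal-weighted mean buoyant density of chromogranin B-GFP-containing granules by approximately 0.010 g/mL, from 1.180 ± 0.002 g/mL in controls to 1.170 ± 0.002 g/mL (four independent preparations), whereas wild-type Rab3D produced no detectable change.” State alongside it whether ± denotes standard deviation or standard error.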